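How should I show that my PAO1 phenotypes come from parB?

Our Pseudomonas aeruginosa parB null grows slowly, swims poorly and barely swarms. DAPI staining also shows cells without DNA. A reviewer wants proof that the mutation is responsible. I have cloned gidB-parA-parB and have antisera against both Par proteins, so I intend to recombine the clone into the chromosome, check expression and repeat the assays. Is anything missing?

Best answer: Plan to go all the way back to a wild-type locus. A single-crossover integrant can show normal ParA and ParB bands while still producing anucleate cells and moving poorly. Stopping there could persuade you that parB is innocent.

The likely reason is that these proteins stabilize each other, and either shortage or excess upsets segregation. A blot averages away small errors in balance or timing. Replicating plasmids are also risky, since they can overproduce even uninduced.

1. Put your fragment in an allelic exchange vector carrying sacB, with homology on both sides of the mutation. Isolate the integrant as an intermediate.

2. Select the second crossover on sucrose. Either allele can remain, so confirm by PCR and sequencing that the mutation, vector and duplication have all gone.

3. Grow parent, mutant, integrant and revertant in one medium to the same phase. Expect roughly 2% anucleate mutant cells during growth in rich medium. Stationary phase or minimal medium each roughly doubles that.

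4. Count about 1,000 cells to detect the defect and at least 5,000 to support full rescue. Zero among N cells gives a 95% upper bound near 3/N, or 0.06% for 5,000.

5. Score swimming and swarming separately, since faster growth does not establish rescue.

6. Blot both proteins and check by immunofluorescence for two to four symmetrical ParB foci in most growing cells.

Recovery maps the defect to the replaced region. Suspect a second mutation mainly if the verified revertant stays defective. Effects on neighboring genes remain possible, and a null also loses ParA, so compare a partial deletion retaining ParB's first 90 residues, which preserves ParA.

The integrant warning rests on one allele in one background, and its mechanism is unproven. Yours may improve partly, which step 3 will let you check.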